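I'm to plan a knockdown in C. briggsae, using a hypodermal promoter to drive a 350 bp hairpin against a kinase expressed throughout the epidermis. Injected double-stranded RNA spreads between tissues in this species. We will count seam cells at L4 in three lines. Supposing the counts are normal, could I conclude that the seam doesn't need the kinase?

I'd be treating one tissue and drawing a conclusion about its neighbour. Even where signals can travel, a given source may leave adjacent cells unaffected, and untreated cells look just like cells that don't need the gene. If the seam keeps its kinase, I could wrongly call it dispensable.

In C. elegans, despite systemic RNAi, an intron-spaced dpy-7 hairpin can silence hypodermal GFP and leave seam GFP visibly intact. The driver is apparently dpy-7syn1, preferable because the native promoter fires weakly in dividing seam cells. The cause is unknown and labs differ on spread, so for C. briggsae this is only a suspicion.

I'll test our driver with a GFP hairpin against reporters in both tissues, fixing exposures on non-carrier siblings. If the seam stays bright, normal counts won't answer my question, and I'll need a hairpin expressed in the seam itself.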